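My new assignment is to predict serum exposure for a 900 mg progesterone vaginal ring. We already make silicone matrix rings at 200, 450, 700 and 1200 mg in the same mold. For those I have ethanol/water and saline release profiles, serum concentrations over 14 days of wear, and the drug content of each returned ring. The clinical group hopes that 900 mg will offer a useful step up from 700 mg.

Square-root scaling promises about 13% more, but only if the matrix controls delivery. Progesterone dissolves poorly, and the vagina offers roughly 0.5–0.75 mL of fluid. If that saturates despite ongoing absorption, 900 mg will deliver about what 700 mg does, whatever happens in ethanol/water. I need to settle that first.

1. I'll look for overlap among the saline curves. That is only a warning, because closed vessels can saturate on their own. The deciding check is loading minus residual drug. If the 700 and 1200 mg rings lost similar masses, much less than under sink conditions, and came back mostly full, I'll expect that same mass at 900 mg.

2. I'll fit each sink profile to P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). P0 is the burst, A is the fast pool, and B is loading − P0 − A. Identifying the burst requires samples within the first eight hours.

3. With the amounts frozen, I'll replace the rates with α/(1 + γ) and β/(1 + γ), then find the γ reproducing mean release at day 14. Every loading needs its own value, since a shared one cannot produce a plateau.

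4. I'll fit γ against loading, perhaps quadratically, and interpolate to 900 mg. I'll request a sink profile of that prototype to apply it to.

5. The slowed release rates will drive a population pharmacokinetic model, with separate absorption rates for burst and sustained release and log-normal variability on γ. I'll fit serum levels and individual released amounts jointly.

6. I'll drop the 700 mg data, refit, and predict them, aiming for area under the curve and peak within 10%.

My report should say that the approach has narrow support, that saturation is inferred, and that peaks may be less reliable than total exposure. Longer wear would need another look, because loading matters again near depletion.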